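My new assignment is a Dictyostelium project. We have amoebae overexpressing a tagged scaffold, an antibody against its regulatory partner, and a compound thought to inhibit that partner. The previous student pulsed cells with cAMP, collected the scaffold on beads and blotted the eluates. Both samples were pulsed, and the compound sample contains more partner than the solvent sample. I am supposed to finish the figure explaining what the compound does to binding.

Each band reflects what was bound beforehand, what cAMP added or removed, and what survived washing. Extra partner could therefore mean that the compound stopped cAMP from dislodging it. CGS9343B acts that way on EGF-driven release of calmodulin from KSR1, although that is slender grounds for predicting amoebae. I cannot count on reassociation in the extract to erase such a difference.

Once I have a buffer that preserves resting binding, my priority is a cAMP-only time course, from zero through seconds to ten minutes. Where the change is complete, I will collect pulsed and unpulsed cells with and without compound, from three independent cultures.

I will compute partner over recovered scaffold, normalize to unpulsed solvent, and take pulsed minus unpulsed. Equal baselines, with changes near −1 for solvent and 0 for compound, would mean prevented release. A raised baseline would point to increased resting association.

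I also need checks of viability, inputs, other partners and cAMP receptor activation. Any broader claim must wait for an unrelated inhibitor and native expression.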